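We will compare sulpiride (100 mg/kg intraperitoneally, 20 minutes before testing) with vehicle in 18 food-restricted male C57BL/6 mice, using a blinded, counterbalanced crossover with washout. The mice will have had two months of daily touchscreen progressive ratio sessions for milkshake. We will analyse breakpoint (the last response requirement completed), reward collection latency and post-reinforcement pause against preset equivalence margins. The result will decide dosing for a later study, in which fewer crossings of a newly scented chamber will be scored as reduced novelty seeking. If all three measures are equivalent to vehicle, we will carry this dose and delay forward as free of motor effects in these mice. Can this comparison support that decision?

The quantity to be protected is spontaneous movement, since any reduction would later be scored as reduced novelty seeking. Blinding, counterbalancing and washout address bias and order, while preset margins prevent a noisy null from passing as equivalence. The issue is whether a motor effect would reach these three measures.

The drug must first reach the brain, which sulpiride does slowly. A session starting at 20 minutes, and perhaps ending when responding stops, could sample a different exposure from the chamber test. Matching the windows would address that.

Once there, it acts on mice that are hungry, working for milkshake and performing a sequence rehearsed daily for two months. Well-practised, cued and strongly motivated actions can withstand dopamine receptor blockade that reduces self-initiated locomotion. Breakpoint could hold despite slower movement, and the post-reinforcement pause times the resumption of the same routine. Collection latency comes closest to measuring speed, but covers a short, practised trip to a signalled reward. Agreement among the three offers limited reassurance because they share the same reasons to be insensitive.

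Chamber crossings have none of that support from training or food. A mouse could thus be equivalent on every touchscreen measure yet walk less when left to itself, producing exactly the result the later study would call reduced novelty seeking. Whether this dose does so is unmeasured, and tighter margins would not reveal it.

The comparison can establish that trained progressive ratio performance is preserved, but cannot clear the dose of motor effects. Before carrying it forward, I would require a sulpiride versus vehicle equivalence test of crossings in a familiar, unscented chamber, matching the later study's delay, duration and feeding state, with enough baseline activity for a decrease to show.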